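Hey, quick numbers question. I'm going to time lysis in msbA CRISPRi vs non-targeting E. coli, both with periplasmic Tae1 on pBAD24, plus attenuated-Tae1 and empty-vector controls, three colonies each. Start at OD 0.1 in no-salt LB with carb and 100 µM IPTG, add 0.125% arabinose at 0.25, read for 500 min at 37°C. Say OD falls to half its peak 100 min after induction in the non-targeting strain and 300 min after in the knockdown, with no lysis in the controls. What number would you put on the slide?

Both times run from induction, so the comparison is 300/100, and the intact controls tie the lysis to active Tae1. Could the knockdown simply make less enzyme? Both strains have the same plasmid, the same IPTG and a near-saturating arabinose dose, and MsbA is a lipid flippase with no direct role in pBAD expression, so I have no particular reason to expect a large gap. It would also bear on why lysis is delayed, while the measured delay would stand.

Calculate the time for each colony and show the three points per strain. I'd put "msbA knockdown delays Tae1-induced lysis threefold (300 versus 100 min to half-peak OD)."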